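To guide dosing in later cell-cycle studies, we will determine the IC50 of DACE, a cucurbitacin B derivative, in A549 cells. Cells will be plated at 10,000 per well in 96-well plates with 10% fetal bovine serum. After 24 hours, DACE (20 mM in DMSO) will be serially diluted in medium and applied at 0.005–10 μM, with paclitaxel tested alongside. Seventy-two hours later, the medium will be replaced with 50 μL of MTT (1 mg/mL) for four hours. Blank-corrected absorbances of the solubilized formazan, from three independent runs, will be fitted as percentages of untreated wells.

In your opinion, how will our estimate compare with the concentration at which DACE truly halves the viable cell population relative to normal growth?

Living cells reduce MTT to purple formazan, so blank-corrected absorbance serves as a measure of the viable population in each well. After 72 hours, a lower signal captures both slowed division and cell death. Expressing it as a percentage of untreated wells makes the 50% point an estimate of the concentration that halves the viable population relative to normal growth. Replacing the medium before adding MTT also removes most of the compound before the colour develops.

One difference between treated and untreated wells deserves a calculation: the treated wells also receive DMSO. If that slowed growth, its effect would be credited to DACE and the IC50 would come out too low. This would generally require something like 0.5–1% DMSO or more in A549 cells. Here, the highest dose, 10 μM from a 20 mM stock, is a 2,000-fold dilution and contains only 0.05%. Because the series is diluted in medium, the solvent falls along with the drug, to 0.005% at 1 μM and 0.0005% at 0.1 μM. Even the top dose is roughly tenfold below the troublesome range, and the margin widens with every dilution. DMSO will not appreciably shift the curve, and untreated wells are a suitable reference.

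Your estimate should therefore be close to the true half-inhibitory concentration, within the ordinary variation of an MTT assay. The 2,000-fold dose range gives ample room to define the curve, three independent runs will show its reproducibility, and paclitaxel provides a check that the cells and assay respond as expected. Report the result as a 72-hour IC50 with its confidence interval, and use it to choose concentrations below, at and above that value for the cell-cycle studies.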